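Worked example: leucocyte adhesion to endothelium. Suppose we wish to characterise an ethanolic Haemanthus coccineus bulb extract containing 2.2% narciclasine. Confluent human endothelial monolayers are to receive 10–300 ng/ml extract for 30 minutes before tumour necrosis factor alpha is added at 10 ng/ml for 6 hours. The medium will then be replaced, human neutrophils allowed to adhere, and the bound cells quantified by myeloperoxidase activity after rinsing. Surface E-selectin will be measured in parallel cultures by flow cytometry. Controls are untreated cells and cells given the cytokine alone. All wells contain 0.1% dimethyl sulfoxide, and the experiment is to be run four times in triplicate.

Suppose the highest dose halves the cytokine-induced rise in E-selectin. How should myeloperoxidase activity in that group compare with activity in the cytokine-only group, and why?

Myeloperoxidase comes from the neutrophils, so its activity after rinsing tracks the number retained. Their attachment depends on cytokine-induced E-selectin, together with ICAM-1 and chemokines that support firm adhesion.

One concern is that extract constituents could inhibit the peroxidase or act directly on neutrophils. However, the top dose contains only 6.6 ng/ml narciclasine, roughly 20 nM, and the medium is replaced before neutrophils arrive. Further rinsing precedes the assay, leaving far too little extract for substantial interference to be likely. The dimethyl sulfoxide is dilute and matched throughout.

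Narciclasine also inhibits translation, so endothelial injury could alter the surface available for binding. About 20 nM for six and a half hours may curb synthesis of newly induced proteins, but is unlikely to strip a confluent monolayer, and inspection would reveal any gaps. Reduced synthesis would be a mechanism for a real fall in adhesion.

Myeloperoxidase activity should therefore be lower than in the cytokine-only group, and probably still above the untreated level, because the less activated endothelium retains fewer neutrophils. The induced signal need not fall by exactly half, since adhesion is not linear in E-selectin density and the other adhesion molecules may also be reduced.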